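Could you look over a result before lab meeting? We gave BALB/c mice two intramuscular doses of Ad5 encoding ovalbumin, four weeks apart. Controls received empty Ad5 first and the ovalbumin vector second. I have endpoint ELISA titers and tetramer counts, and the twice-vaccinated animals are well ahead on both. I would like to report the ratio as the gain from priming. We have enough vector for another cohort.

Hold that ratio until you have mice given buffer first. Your controls met the vaccine with immunity to Ad5 already in place, which usually blunts or eliminates antibody and CD8 responses to the insert. Part of your gap may therefore be a depressed denominator.

1. Run four concurrent arms on your existing dose, route and schedule: vaccine/vaccine (A), buffer/vaccine (B), empty/vaccine (C) and buffer/buffer (D).
2. Average the log10 responses and report 10^(A − B) as the fold gain from priming.
3. Label your present comparison, A − C, as the antigen-specific effect. It exceeds the total gain whenever C falls below B.
4. Estimate C − B with a two-sided confidence interval for ELISA and tetramers individually, and for protection if you add a challenge.
5. Verify anti-Ad5 antibodies before the second injection, and flag readings below detection.

Findings vary among laboratories, so let step 4 establish the direction in your hands. Prior vector sometimes raises antibodies, for example against epitopes on the capsid fiber, although suppression is the better bet for encoded ovalbumin.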